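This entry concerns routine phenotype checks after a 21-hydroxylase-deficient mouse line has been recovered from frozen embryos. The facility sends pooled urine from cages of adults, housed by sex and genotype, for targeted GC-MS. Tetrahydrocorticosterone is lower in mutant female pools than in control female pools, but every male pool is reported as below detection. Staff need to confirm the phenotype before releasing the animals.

Expect this result, because tetrahydrocorticosterone is undetectable even in normal males. For both sexes, switch to tetrahydroprogesterone with three extra hydroxyls, tentatively 6, 11 and 16. Human-based panels miss this product of extensive mouse hydroxylation.

Acquire full scans of individual 24-hour collections from same-sex mutants and controls. Seek a mutant-enriched methyloxime-trimethylsilyl peak with predicted ions at m/z 683, 652 and 562, excluding tetrahydrocortisol by spectrum and retention index. Screening accuracy is unestablished, so check sex-specific cutoffs against separately genotyped animals and plasma progesterone before relying on pools.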